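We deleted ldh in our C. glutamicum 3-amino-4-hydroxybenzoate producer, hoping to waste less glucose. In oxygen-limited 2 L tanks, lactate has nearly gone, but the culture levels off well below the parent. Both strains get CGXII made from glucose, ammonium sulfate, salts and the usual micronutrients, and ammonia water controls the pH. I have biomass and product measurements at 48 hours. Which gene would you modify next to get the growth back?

Try changing the medium first. What looks like a redox problem may reflect your missing urea: without it, Δldh can lose around half its growth, yet with it, roughly match the parent. Add 5 g/L, filter-sterilised, to replicate tanks of each strain, beside unsupplemented controls. Those controls matter, since support comes from only one genetic background.

Also calculate product per gram of dry cells at 48 hours, and shortlist on that while watching absolute titre. Selecting for growth could discard your best producer. Let fed-batch in the corrected medium settle the choice.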